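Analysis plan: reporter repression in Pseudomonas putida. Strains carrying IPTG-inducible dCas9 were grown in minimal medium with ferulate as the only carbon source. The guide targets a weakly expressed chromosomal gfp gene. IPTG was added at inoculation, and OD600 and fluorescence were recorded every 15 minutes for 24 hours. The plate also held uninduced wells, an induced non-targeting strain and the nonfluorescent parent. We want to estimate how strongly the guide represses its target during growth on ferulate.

We will compare fluorescence per unit OD between the induced targeting and non-targeting strains at matched density, using the wells as they were set up.

Induction at inoculation can weaken a growth phenotype when the repressed gene is needed to use the only carbon source, possibly because poorly repressed cells outgrow the rest. That would call for inducing in early exponential phase. Here the target is gfp, which has no role in ferulate use, so escaping repression does not help a cell feed. Induction from the start is appropriate and gives existing GFP the most time to dilute.

1. We will subtract medium blanks, divide fluorescence by OD, and subtract the parent's ratio at similar density.
2. We will calculate repression as 1 − (targeting value / non-targeting value) in late exponential phase, reporting the mean and spread across biological replicates.
3. We will plot repression against doublings to see whether it has leveled off, since GFP is stable.
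4. We will confirm comparable growth from the slopes of ln(blank-corrected OD) against time.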